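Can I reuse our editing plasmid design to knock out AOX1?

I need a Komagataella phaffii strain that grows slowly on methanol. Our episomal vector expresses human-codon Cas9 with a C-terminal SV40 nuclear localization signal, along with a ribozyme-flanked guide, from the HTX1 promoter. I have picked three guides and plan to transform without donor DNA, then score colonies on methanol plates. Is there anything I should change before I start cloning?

Most people would keep the vector and swap only the guide, and that is right here. The localization signal becomes a concern when the nuclease is MAD7. In K. phaffii, SV40 usually leaves human-codon MAD7 nearly inactive, so that enzyme needs a proven pairing of coding sequence and signal, generally using the one from the host's Set7 protein. Your nuclease is Cas9, which works well with human codons and SV40. Clone your three guides, transform, score growth on methanol, and confirm the slow growers by sequencing.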